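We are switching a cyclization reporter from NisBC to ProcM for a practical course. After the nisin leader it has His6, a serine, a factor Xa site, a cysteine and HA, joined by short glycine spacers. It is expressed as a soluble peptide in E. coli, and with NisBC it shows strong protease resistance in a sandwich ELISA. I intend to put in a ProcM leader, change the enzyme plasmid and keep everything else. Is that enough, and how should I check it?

Any tag downstream of the leader is part of what the synthetase must accept. That causes trouble when a highly charged tag such as FLAG sits beside the ring, because a core that suits NisBC may then go uncyclized by ProcM. Your reporter carries HA and His6 with uncharged spacers, which is already the preferred starting design for ProcM. Go ahead with the swap as you planned.

1. Fuse the ProcM leader to your existing core and coexpress it with ProcM. Keep a NisBC-modified preparation as a positive assay control.
2. Prepare three negative controls: the precursor without synthetase, a serine-to-alanine variant and a cysteine-to-alanine variant. These show how much signal survives without the enzyme or the ring.
3. Make a serine-to-threonine variant too. Dehydrated threonine cyclizes spontaneously less readily, so lower but lasting protection supports closure by the enzyme.
4. Divide each sample in two. Treat one half with factor Xa and incubate the other in the same buffer without protease.
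5. Capture by His6 and detect HA, staying within the linear range of the ELISA. A thioether holds the two tags together after the backbone is cut.
6. Divide the digested signal by the mock-digested signal and multiply by 100. A value clearly above the negative controls indicates ring formation.
7. If the value matches the negatives, test ProcM on one of its natural substrates and examine the peptides by mass spectrometry. Each dehydration removes 18 Da. Ring closure changes no mass, so it needs confirmation by fragmentation.

If the students will use this same soluble peptide, those checks cover your final format. Should you later attach it to another protein, repeat the assay on that fusion. For now, the leader and the enzyme plasmid are the only parts that need replacing.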